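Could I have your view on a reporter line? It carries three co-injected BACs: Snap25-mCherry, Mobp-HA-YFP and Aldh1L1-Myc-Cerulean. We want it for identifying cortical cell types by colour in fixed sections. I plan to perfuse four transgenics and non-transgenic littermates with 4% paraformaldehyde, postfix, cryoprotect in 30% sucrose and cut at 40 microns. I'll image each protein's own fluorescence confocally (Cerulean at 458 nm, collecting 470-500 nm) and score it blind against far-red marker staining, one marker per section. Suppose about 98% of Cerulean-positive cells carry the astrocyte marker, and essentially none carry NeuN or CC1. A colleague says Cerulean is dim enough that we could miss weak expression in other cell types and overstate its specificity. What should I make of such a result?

I'd take that result as good evidence that Cerulean identifies cortical astrocytes in this line, which is the use you want it for.

Thinking through my worry about dimness, could some neurons or oligodendrocytes make a little Cerulean that we can't see? They could, but to cause a wrong identification they would have to look cyan under your imaging conditions. A cell below the detection threshold never gets called an astrocyte, and any cell above it is already eligible for your blind scoring. Since you're validating the same native fluorescence you'll use later, the 98% answers the right question. Trace expression would matter if we were claiming the promoter is silent elsewhere, or using it to drive Cre, and we're doing neither.

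The littermates give you the autofluorescence background, and the absence of NeuN and CC1 overlap agrees with the astrocyte staining. So I'd report that about 98% of detectably Cerulean-positive cells carry the astrocyte marker, give the values for each of the four mice, and use the line with those settings.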